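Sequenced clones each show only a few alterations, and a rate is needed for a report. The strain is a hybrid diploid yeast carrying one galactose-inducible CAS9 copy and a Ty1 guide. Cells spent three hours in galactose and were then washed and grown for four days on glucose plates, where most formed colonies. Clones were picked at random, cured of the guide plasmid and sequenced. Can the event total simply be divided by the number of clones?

Yes. That calculation becomes misleading when cells are induced for days. Nearly all of them then die, and the survivors have mostly lost CAS9, probably as a result of cutting. They carry a few alterations acquired over an unknown period, so no rate can be assigned.

Here, induction ended after three hours and most cells lived. The four days of growth were on glucose, so there was no prolonged killing to enrich for CAS9 loss. A few alterations per clone is an ordinary yield, and the usual calculation applies.

1. Count structural rearrangements and loss of heterozygosity events, listing aneuploidy separately.
2. Score each paired terminal deletion and duplication as one candidate rearrangement. Long reads or chromosome gels can confirm these and reveal balanced events.
3. Divide the total by the number of sequenced clones, including any with no events.
4. Report the result as events per cell division, stating the assumption that they arose in one division.

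Describe the rate as approximate, because Cas9 protein may linger after the wash.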